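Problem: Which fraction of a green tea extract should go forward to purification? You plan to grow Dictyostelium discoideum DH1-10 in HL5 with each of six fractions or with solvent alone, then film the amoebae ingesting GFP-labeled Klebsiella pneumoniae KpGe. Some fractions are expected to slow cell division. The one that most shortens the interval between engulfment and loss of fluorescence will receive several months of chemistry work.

Each interval comes from a bacterium inside an amoeba with a particular growth history. In DH1-10 harvested from HL5 at 2–5 × 10⁶ cells/mL, KpGe fluorescence has a half-life of around a quarter of an hour, while sparse cultures are expected to need only minutes. If density accounts for that gap, a fraction that merely restrains growth could win your ranking. A very fast control could also hide the best fraction.

Before ranking, image solvent controls grown to about 7 × 10⁵ and 3 × 10⁶/mL, using equal amoeba numbers and the same bacteria. Time about 30 bacteria each, count uptake, and repeat once. Keep sparse cultures if they are slow. Use dense ones if only they are slow and still feed well. Otherwise, try sparse cells with more frequent frames and more events.

Adjust seeding so that all cultures match at harvest, and confirm similar uptake. For each independent experiment, calculate 100 × control area / treated area from Kaplan–Meier fluorescence survival curves over 0–75 minutes. Purify the fraction that most consistently scores highest above 100.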